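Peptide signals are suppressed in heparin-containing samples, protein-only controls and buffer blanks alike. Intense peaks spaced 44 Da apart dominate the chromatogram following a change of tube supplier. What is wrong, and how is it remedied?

This is almost certainly polyethylene glycol or a PEG-based detergent leaching from the new tubes. The 44 Da spacing is characteristic, and the blanks rule out heparin.

1. Confirm by incubating buffer in old and new tubes, then injecting each after a solvent blank, old first.
2. Return to the previous tubes or tested, uncoated polypropylene, and remake everything that touched the new ones.
3. Wash the injector, trap and analytical column with high acetonitrile or isopropanol, diverting to waste with any protease column removed.
4. If the peaks persist, replace the trap, clean the source and, lastly, change the column.

If both tube types look equally bad after cleaning, check solvents and detergent-washed glassware. Irreplaceable peptide samples may be rescued by strong cation exchange, since C18 retains PEG too.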